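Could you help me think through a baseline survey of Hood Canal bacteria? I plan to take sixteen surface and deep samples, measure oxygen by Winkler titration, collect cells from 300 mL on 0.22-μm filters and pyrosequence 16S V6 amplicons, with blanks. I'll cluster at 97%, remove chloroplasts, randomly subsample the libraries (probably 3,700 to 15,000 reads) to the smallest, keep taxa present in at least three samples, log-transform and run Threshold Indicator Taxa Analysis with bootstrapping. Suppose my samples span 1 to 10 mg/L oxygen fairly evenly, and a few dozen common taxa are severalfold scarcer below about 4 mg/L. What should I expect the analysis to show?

You should expect many of those common taxa to emerge as increasers with oxygen (z+), with high bootstrap purity and reliability, and a community sum(z+) peak near 4 mg/L. Any taxa favoured by low oxygen will form a z− group.

Subsampling discards up to three quarters of a library, so could a different draw move the threshold? It would have to blur the contrast between samples on either side. At 3,700 reads, a taxon at 1% gives roughly 37 ± 6 reads, against 9 ± 3 after a fourfold decline. That gap far exceeds the sampling noise, and the community threshold pools dozens of taxa whose draw errors are nearly independent. Only rare or borderline indicators are likely to come and go. Your precision depends more on having sixteen samples about 0.6 mg/L apart, so expect a bootstrap interval roughly 1 to 2 mg/L wide.

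The straightforward expectation holds: you should see a community change point near 4 mg/L, whichever reads are drawn.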